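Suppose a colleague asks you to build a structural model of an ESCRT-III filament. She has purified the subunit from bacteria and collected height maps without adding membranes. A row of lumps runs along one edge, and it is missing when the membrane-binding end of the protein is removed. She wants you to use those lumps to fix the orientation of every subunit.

Before you fit any atoms, find out what those lumps contain. A membrane-binding segment may bring bacterial lipid through purification. Delete the segment and its passenger goes too, so her control cannot separate them, and you could end up fitting protein into fat.

Ask for chloroform–methanol extracts of both constructs and their buffer, analyzed by mass spectrometry for phospholipids and detergent, with spiked controls. If either turns up, clean the protein, verify its integrity and collect new maps. Fit only lumps with stable, domain-sized volumes in samples that test clean.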